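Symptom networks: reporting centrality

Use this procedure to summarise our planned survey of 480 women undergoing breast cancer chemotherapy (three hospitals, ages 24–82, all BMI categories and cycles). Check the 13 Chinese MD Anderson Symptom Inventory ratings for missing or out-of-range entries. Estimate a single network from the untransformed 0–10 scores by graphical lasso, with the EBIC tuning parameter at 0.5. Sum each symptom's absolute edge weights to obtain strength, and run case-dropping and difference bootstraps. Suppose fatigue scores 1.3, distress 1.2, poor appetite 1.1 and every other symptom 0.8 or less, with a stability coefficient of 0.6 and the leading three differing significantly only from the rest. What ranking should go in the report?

Report fatigue (1.3), distress (1.2) and poor appetite (1.1) as the three most central symptoms, listed in that order but with no established ranking among them. Each is significantly stronger than the other ten symptoms, which score 0.8 or less. The stability coefficient of 0.6 exceeds the usual preferred threshold of 0.5, so strength is stable enough to interpret.

Pooling ages, BMI categories and cycles could add edges if those factors shifted several symptoms together. To change the leading group, however, they would have to account for a strength gap of at least 0.3, concentrated on particular symptoms. Such factors usually explain only a modest share of symptom variation. Each edge is also conditioned on the other eleven symptoms, which absorbs much of any shared shift in severity, and the lasso shrinks weak remnants towards zero. Pooling is therefore unlikely to displace these three.

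Suitable wording is: "Fatigue, distress and poor appetite had the highest strength centrality in women undergoing chemotherapy and did not differ significantly from one another."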